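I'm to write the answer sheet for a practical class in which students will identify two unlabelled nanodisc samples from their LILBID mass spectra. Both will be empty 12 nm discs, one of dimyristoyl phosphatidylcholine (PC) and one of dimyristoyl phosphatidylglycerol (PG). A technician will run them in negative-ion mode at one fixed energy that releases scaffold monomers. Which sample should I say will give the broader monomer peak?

Differences in laser handling between students would be the standard objection, but one operator and one energy remove that.

My own reasoning is the weaker link. I want to go straight from "this molecule can make stronger bonds without water" to "more of it will stay bound". That skips the question of which surfaces touch. Where the bonding groups are peripheral to the contact, they probably add little, and a ranking built on them can fail.

In this case I'd be awarding the broader peak to PG for its anionic, hydrogen-bonding headgroup. The scaffold mostly meets the tails, though, which may explain why that headgroup brings no advantage. Tail contact alone would suggest a tie, and it can't tell me what is actually known for these short chains: PG is retained less. My first answer would have swapped the samples and penalised the students who got them right.

The sheet will say that PC gives the broader peak, with nearly twenty lipids against roughly ten for PG. It will explain that anionic headgroups don't increase retention, that dioleoyl PC, PG and phosphatidylserine come out nearly equal, and that short saturated chains lower PG while leaving PC high. Smaller discs also lower the count, so I'll confirm matching sizes by size exclusion. I'll run both samples before the class, and mark on the ranking, since absolute counts may differ on our instrument.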